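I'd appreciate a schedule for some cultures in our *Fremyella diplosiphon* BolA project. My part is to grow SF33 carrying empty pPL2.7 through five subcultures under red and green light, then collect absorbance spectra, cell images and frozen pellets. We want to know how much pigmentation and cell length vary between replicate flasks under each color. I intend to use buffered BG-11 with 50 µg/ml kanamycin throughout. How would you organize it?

Your medium is suitable as planned. The lines that need much less kanamycin in BolA work are those carrying apcA-driven bolA on pPL2.7GW, which lyse at ordinary doses, sometimes after a few transfers. You're growing SF33 with empty pPL2.7, and that strain tolerates 50 µg/ml. I would organize the work as follows.

1. Prepare enough buffered BG-11 for the whole series. Add filter-sterilized kanamycin to cooled medium as you need it, using 1 ml of a 50 mg/ml stock per liter.
2. Grow one healthy starter and divide it among at least three flasks for each light color. Match their volumes and starting optical densities at 750 nm.
3. Set the red and green lamps to the same photon flux, and shield the flasks from room light. Keep temperature and shaking at your normal settings, and rotate flask positions regularly.
4. Transfer the cultures while they are actively growing, returning each to the same starting density in fresh selective medium. Keep each replicate as a separate lineage, since pooling would erase the variation you want to measure.
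5. After the fifth subculture, harvest at comparable densities. Record spectra against a medium blank, and photograph several fields per flask at one calibrated magnification.
6. Pellet equal amounts of culture, remove the medium and freeze the pellets promptly at −80 °C. Label each with its light color, replicate and passage.
7. Calculate pigment peak ratios and mean cell length for each flask, then report the mean and standard deviation across flasks for each color. Count flasks as your replicates, because cells from one flask share a history.

This strain needs no preliminary dose series, and reducing the antibiotic would weaken selection without helping your measurements. Use 50 µg/ml from the starter through to harvest.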